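A drug that changes a tissue's shape can change a count per unit length without changing the total number of cells. In embryonic day 13 mouse cerebral wall slices, 10 μM nocodazole, which depolymerizes microtubules, thins the wall and lengthens its apical (ventricle-facing) surface about 1.2–1.3-fold dorsoventrally. Progenitors move apart and their apical endfeet enlarge. Spreading the same number of mitoses over that longer surface lowers their density by about 20%. The usual count of mitotic (phospho-histone H3-positive) cells per 100 μm can therefore suggest a defect in nuclear migration or mitosis from geometry alone, and a fixed-width counting window hides the expansion.

1. Results differ between labs, so check your own preparation. In the samples you use for counting, compare apical length between the same anatomical landmarks in treated and vehicle explants from littermates, tracing the surface within matched sections. Treated length divided by vehicle length is your expansion factor.

2. If the surface has lengthened, a workable correction is to multiply the treated density by the expansion factor. Use your own value, because hemispheres may expand less than cut slices.

3. Treat this as a correction along one axis only. Any spreading perpendicular to the section also leaves fewer cells in a section of fixed thickness, and a length measurement misses it. A small deficit after correction could therefore conceal an unchanged or even increased number of mitoses, so do not take it alone as evidence of impaired migration.

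4. Interpret the density with the expansion in view. Apical mitotic density falls by roughly a quarter in hemispheres after 30 minutes in 10 μM nocodazole, so a 1.2–1.3-fold correction closes much, but not all, of the gap. A likely reason for much of this fall is that progenitors shorten and widen without microtubules, spreading mitoses apart. However, nuclei need microtubules to migrate to the apical surface, where they divide, so it remains possible that the fall mainly reflects fewer arrivals.

The size of this expansion isn't established for other stages, tissues, species, doses, durations, mounting conditions or microtubule drugs, so measure length there too. Raw density is fine when the surface keeps its size. In this tissue, for example, brief treatment with the actomyosin inhibitors blebbistatin (20 μM) or Y-27632 (10 μM) leaves endfoot size and mitotic density essentially unchanged. With nocodazole in embryonic mouse cerebral wall explants, plan for a longer apical surface by default, and account for it before attributing a density change to nuclear migration or mitosis.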